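A dish of cells displaying both standard pancreatic progenitor markers looks like a sure source of insulin-making cells. It may yield hardly any. Unless a signal called BMP is blocked, those cells can also switch on intestinal genes, possibly through altered patterning. Protocols therefore have to be judged on their final output.

Looking ready for a task, in short, is easier than performing it. Consider a problem from plant science.

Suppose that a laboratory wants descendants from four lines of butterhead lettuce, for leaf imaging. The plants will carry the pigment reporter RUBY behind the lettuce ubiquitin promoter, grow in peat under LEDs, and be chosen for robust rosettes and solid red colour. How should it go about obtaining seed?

Here too, candidates qualify before their hardest task begins, so late failures stay hidden. Good growth, and even yellow pollen, are the credentials, while seed is the output. Trusting the credentials means expecting a thousand seeds and perhaps collecting none.

As it happens, such plants set only about 0–50 seeds by themselves, apparently because they are male sterile. The laboratory should raise at least eight lines, and sow ordinary lettuce at intervals to flower alongside them. From the first bloom, it should wipe the ordinary pollen onto the red plants' stigmas, tag those heads and collect them a fortnight later, anticipating tens of offspring per line. If paler leaves will do, the simpler route is a weaker cassette, pairing the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.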